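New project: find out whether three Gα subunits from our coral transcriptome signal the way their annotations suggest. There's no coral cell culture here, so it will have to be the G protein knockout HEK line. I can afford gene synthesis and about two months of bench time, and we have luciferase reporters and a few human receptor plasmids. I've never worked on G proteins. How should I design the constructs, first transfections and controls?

I'd test each Gα first as a constitutively active mutant, then with receptors. The mutant shows which pathway it drives without needing a human receptor to recognise it.

Align each sequence with the human families and confirm that both ends are complete. Order it codon optimised, with a Kozak sequence, in a CMV vector such as pcDNA3.1, both as wild type and with the catalytic glutamine changed to leucine (Q227L in human Gαs, Q209L in Gαq, Q204L in Gαi1). Leave the ends untagged, since the N-terminus anchors the protein and the C-terminus contacts receptors. An internal EE tag, placed as in the human versions, lets you check expression. Get the matching human constructs too, and practise with them during synthesis. If one of yours is a Gαq, also get a plasmid for its folding chaperone, RIC-8A.

Check which genes your line lacks, because many knockouts retain Gi. Use CRE luciferase for Gs, NFAT for Gq and SRF-RE for G12/13, remembering that Gq also activates SRF-RE. Gi is read as suppression of forskolin-stimulated CRE, which may work better in parental cells because losing Gαs weakens the forskolin response.

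Per well of a 96-well plate, start with 30,000 cells, 50 ng reporter, 5 ng Renilla control and 1, 5 or 20 ng Gα, filled to 100 ng with empty vector. Use PEI at 3:1 by mass and read at 24 to 48 hours, with low serum overnight. Test every mutant on every reporter in triplicate, alongside wild type, empty vector and the human mutants, on three separate days. Shift a duplicate plate to 28 to 30 °C after transfection, since coral proteins may fold poorly at 37 °C.

In month two, pair the wild types with 20 ng of a suitable receptor, such as β2 for Gs, M3 for Gq or D2 for Gi, and stimulate for five to six hours. Include wells without Gα to reveal endogenous coupling. For Gαq, include RIC-8A at two thirds of the Gα dose together with M3 from the start. A nematode Gαq can stay silent with either alone, perhaps because folding and coupling are both poor. Results with this are mixed and coral may differ, so compare neither, each and both, with matched wells lacking Gα. If only the mutant works, try swapping in the last five human residues. If neither mutant nor wild type works, check expression and localisation before doubting the annotation.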